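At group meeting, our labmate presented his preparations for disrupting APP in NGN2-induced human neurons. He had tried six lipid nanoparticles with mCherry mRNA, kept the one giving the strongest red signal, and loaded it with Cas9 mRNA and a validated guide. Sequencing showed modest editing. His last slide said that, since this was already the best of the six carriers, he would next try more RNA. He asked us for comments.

Five of the six carriers have never held Cas9 mRNA. They were eliminated using one short transcript, which may behave quite differently from a long message and a guide needed in the same cell. A carrier with a fraction of the fluorescence can give about twice the editing. Support for such reversals is limited, and dimness is no virtue, but he cannot yet call his choice the best.

Before raising the dose, he should bring back every tolerated candidate and load each with Cas9 mRNA and the same modified APP guide at a 1:1 mass ratio. He should run at least triplicate wells at 125 ng total RNA per 20,000 cells in 100 µL, and at a lower dose to guard against saturation. After roughly two weeks, he can sequence and take ratios of mean indel fractions at matching doses, with viability beside them. The leader should hold up with remade particles and a separate differentiation. If batch variation covers the gap, toxicity and cost should decide.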